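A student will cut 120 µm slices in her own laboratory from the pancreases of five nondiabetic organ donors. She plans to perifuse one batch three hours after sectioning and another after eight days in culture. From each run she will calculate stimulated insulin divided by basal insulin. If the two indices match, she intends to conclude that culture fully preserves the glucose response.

Her reference slices will be only three hours old.

1. Why does that matter?

The index is lower on cutting day than after a day's rest. Matching it could conceal a decline from the rested level.

2. Would a low initial index prove that the cells were stressed?

No. Temporary stress is one possibility, but leaked insulin might instead raise basal release while intact cells respond normally.

3. What should she change?

She should rest each donor's reference slices for 24 hours, compare day eight with those, and report absolute basal and stimulated insulin with both indices.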